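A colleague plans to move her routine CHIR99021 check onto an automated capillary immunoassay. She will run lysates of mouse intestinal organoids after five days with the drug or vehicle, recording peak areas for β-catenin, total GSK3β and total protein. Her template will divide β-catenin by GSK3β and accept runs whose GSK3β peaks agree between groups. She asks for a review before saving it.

The template assumes that an inhibited kinase keeps a constant signal. On westerns of embryonic goose skin, CHIR99021 lowers total GSK3β for days before it recovers or overshoots. No fall is established in mammalian cultures, but she cannot count on stability either. A smaller peak would inflate her ratio and could fail a good run. She should normalize both targets separately to total protein and check, in her own replicates, whether β-catenin rises beyond vehicle variation. If so, she should accept runs on that rise, with no GSK3β requirement.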